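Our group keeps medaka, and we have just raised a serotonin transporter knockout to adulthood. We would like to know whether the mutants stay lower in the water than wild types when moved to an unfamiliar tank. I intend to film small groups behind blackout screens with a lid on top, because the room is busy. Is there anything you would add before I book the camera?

Add sessions with the same tank standing uncovered mid-room. In zebrafish, shelter can hide a pronounced mutant preference for the bottom, yet reveal a preference for the surface in other lines. Whether medaka do this is unknown, so check directly.

Assign fresh groups of each genotype to each arrangement, matching water depth and brightness. Record the share of fish in the upper, middle and lower thirds, and test the genotype-by-arrangement interaction across groups. Include mutants from the outset, because wild types may swim identically in both arrangements while your screens conceal the phenotype.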